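An all-or-nothing rule loses whichever true cases fail to fit its picture of a positive. Malaria researchers seeking the protein that sticks infected red cells to uninfected ones may consider only genes that are silent in non-sticking parasites. The real adhesive protein can be weakly transcribed there too, so it is eliminated without a binding test. A reasonable clue has become a veto.

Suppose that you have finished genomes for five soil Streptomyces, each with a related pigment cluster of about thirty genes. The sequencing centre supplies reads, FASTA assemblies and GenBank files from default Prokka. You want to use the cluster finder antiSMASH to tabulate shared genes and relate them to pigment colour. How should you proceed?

One of those inputs has already been through a round of eliminations, and later analysis cannot weigh candidates it never sees. Prokka, an annotation program, discards protein-coding genes that overlap a predicted RNA, even a doubtful transfer RNA on the opposite strand. Like the trace of transcription in the parasite, the overlap overrules all favourable evidence. A conserved enzyme can thus appear missing, offering a persuasive but false explanation for a colour difference. How often this happens is unknown.

Give antiSMASH the unannotated FASTA for all five strains, and let it call genes with `--genefinding-tool prodigal`. That option does not repair a file that is already annotated. Match genes by protein similarity and order, attach Prokka's labels afterwards by coordinates and strand, and check each apparent absence against the DNA with tblastn.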